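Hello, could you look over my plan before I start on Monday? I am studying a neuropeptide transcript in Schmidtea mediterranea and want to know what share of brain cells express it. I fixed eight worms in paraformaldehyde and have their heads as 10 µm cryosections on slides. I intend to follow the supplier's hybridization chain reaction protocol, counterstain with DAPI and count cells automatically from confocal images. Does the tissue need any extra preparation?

No, follow the supplier's procedure for sections. Extra treatment becomes important in whole worms, where cells beneath layers of tissue stain too weakly to segment. For those, I would use DEEP-Clear S1 after bleaching, for 30 minutes at 37°C, since it improves brightness as well as penetration. Your 10 µm sections are about one cell thick, so cutting has already exposed the brain to the reagents. Stain as planned, include your usual negative controls, and calculate positive cells over total brain nuclei for each worm.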